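Neuroscientists cluster the responses of neurons to learn how many variables a brain region encodes. The best-scoring solution tends to contain too few, probably in part because correlated variables give clusters so close that they merge.

Virologists count surviving bacterial viruses by the clear patches that they make in a bacterial lawn. A biguanide sanitizer can clump intact viruses, and each clump makes one patch, so killing is overstated.

One merger is statistical and the other physical, but in both, whatever goes unseparated is recorded once.

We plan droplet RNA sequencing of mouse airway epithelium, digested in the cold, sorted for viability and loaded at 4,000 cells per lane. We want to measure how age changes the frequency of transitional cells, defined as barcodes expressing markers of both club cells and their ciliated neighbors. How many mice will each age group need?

Any power calculation here assumes that each counted object is one individual. Objects that are really groups are fewer than their members and carry their combined contents. A barcode, like a patch in the lawn, could represent an attached pair, which would look transitional. More mice might only sharpen an age difference in digestibility.

In some dissociated epithelia, estimated doublet rates reach roughly 30% despite sorting, probably because junctions survive. The platform's loading-based rate omits such pairs, so check the airway in a pilot at both ages. Cluster each sample separately, average the normalized club and ciliated profiles, and correlate this synthetic doublet with the mixed cluster. Remove the cluster if the match reaches 0.99 and beats either parent, counts exceed both parents', unique markers are absent and DoubletFinder calls concentrate there. Calculate mouse numbers from whatever candidates remain.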